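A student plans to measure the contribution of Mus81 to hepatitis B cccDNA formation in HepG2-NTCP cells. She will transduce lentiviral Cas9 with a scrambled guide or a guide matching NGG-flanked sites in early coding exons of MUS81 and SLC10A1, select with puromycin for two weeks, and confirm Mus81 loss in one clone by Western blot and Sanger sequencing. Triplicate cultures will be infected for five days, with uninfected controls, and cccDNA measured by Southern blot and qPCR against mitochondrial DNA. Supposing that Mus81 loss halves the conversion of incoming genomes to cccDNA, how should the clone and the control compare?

If Mus81 were the only difference between the cultures, halving conversion would give roughly half as much cccDNA at five days. That prediction requires equal numbers of genomes to enter both sets of cells.

The guide, however, also matches an NGG-flanked coding site in SLC10A1, the gene for NTCP, which is the receptor that makes these cells infectable. The endogenous gene is essentially silent in HepG2, but the introduced NTCP cDNA normally carries the same coding sequence. Cas9 should therefore cut the transgene too, unless it has been recoded at that site. With a matching target and two weeks of continuous expression, editing should be efficient, and a clone chosen for complete Mus81 loss is especially likely to have had active Cas9. Multiple transgene copies or in-frame repairs could preserve some receptor, but normal entry cannot be assumed.

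None of the planned checks would expose this. The Mus81 blot and sequencing would look correct, the scrambled control would retain its receptor, and mitochondrial DNA would only correct for cell input. Losing most entry would overwhelm a twofold effect on conversion. Residual relaxed circular DNA from the inoculum could also give a small qPCR signal, making the clone appear less completely blocked than it is.

The clone will most likely show far less than half the control's cccDNA, with a faint or absent Southern band and qPCR near background, mainly because the virus cannot enter. This would falsely suggest that Mus81 is nearly essential. The student should switch to MUS81 guides with no match in SLC10A1 or the transgene, and confirm comparable surface NTCP by preS1 peptide binding in independent clones or pools. Guide-resistant Mus81 should rescue a true conversion defect, but would not restore infection in a receptor-null clone. With entry matched, the knockout should give about half the control's cccDNA.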